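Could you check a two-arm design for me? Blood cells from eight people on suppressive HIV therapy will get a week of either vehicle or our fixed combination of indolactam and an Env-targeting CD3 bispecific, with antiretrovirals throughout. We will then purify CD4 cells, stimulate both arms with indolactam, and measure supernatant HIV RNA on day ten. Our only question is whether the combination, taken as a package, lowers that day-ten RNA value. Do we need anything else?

Your two arms are enough. Extra ones become necessary when someone wants to know what the bispecific contributes. In some donors, a first exposure to indolactam reduces the RNA released after a second, even with no bispecific present, so a comparison against vehicle would give the bispecific credit for the agonist's work. You are asking about the whole package, however, and whatever indolactam does is part of the effect you want to measure.

Divide each person's cells between vehicle and the combination, with the same number of replicate cultures in each. On day seven, plate equal numbers of purified CD4 cells, give both arms the same indolactam dose, and keep the antiretrovirals in. Collect the supernatants on day ten, having settled beforehand how to handle values below the quantification limit.

Calculate the combination-to-vehicle ratio for each donor, then summarize the eight log ratios with a mean and confidence interval. Go ahead with the paired design, and report the result as the regimen's effect on re-stimulated HIV RNA.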